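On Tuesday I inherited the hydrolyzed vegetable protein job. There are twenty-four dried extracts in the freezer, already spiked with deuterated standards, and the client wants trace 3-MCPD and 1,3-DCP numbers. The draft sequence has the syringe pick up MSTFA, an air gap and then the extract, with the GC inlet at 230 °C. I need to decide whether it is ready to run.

I need the MSTFA to stay in the liner and react. It boils around 130 °C, so at 230 °C it probably leaves too soon. I'll start at 100 °C, expecting less than half the response of a fully vial-derivatized standard. If the inlet ramps, I'll try 60 to 250 °C at 2 °C/s with 120 seconds splitless, which could give half or more. Not every lab sees this benefit, so I'll first run replicates on both sides of 100 °C and compare raw areas, since deuterated ratios would mask the change.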